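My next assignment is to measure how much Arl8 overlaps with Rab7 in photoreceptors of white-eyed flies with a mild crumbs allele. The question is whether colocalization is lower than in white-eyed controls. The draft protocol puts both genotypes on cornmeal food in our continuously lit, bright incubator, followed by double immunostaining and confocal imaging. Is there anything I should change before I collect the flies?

The detail that matters is that I'm measuring overlap between two markers. Seeing crumbs, Arl8 and continuous light together makes me pause, because that lighting spoils a comparison of Arl8 cluster size and brightness. Controls form clusters too, and the genotypes stop differing. For that job I would use 12-hour days at 2,100–2,500 lux with dark nights.

But reduced Arl8–Rab7 colocalization in this mutant is revealed by constant bright light, and the cycle misses it. The draft already has the right condition, so my work is the ordinary sequence.

First, I'll collect age-matched adults of both genotypes onto the same batch of food. I'll intermix the vials on one shelf and check with a meter that they receive equal light.

Second, I'll give them the same exposure and dissect them in one session. Since constant bright light also induces degeneration in this mutant, I'll include an actin stain and sample while the photoreceptors are still well enough preserved to measure.

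Third, I'll stain everything with shared antibody mixes. Samples with a single label will show any bleed-through, and samples without primary antibody will show background.

Fourth, I'll check channel registration and acquire the channels sequentially, without saturation, at matching retinal depths. The settings will stay fixed across genotypes.

Fifth, I'll code the files, outline the photoreceptor cell bodies, and apply one thresholding rule throughout. My measure, chosen beforehand, will be the Arl8 signal lying within Rab7-positive pixels divided by the total Arl8 signal in the region, after background subtraction.

Finally, I'll average within each fly and compare genotypes with flies as replicates. My conclusion will concern colocalization under this lighting, since similar cluster sizes in these images would say nothing about flies on a cycle.

I'll leave the lamps on and run the protocol as drafted.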